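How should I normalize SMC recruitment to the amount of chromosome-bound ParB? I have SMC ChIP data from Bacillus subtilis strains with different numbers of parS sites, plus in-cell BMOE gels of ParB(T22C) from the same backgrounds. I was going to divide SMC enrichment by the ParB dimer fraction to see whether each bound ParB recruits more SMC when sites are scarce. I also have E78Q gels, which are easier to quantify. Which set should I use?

Neither set supplies your denominator. Localized ParB with normal hydrolysis apparently has its gate open much of the time, so you would divide by near-background noise. E78Q closes largely without parS, so you would count clamps that never loaded. Measure ParB association by anti-ParB ChIP in the hydrolysis-proficient strains used for SMC, with a strain lacking parS as baseline. Confirm enrichment by qPCR, then integrate background-subtracted ChIP-seq signal across entire enriched regions, ideally with a spike-in. Divide by that value, and interpret the ratio as relative recruitment, since ChIP does not count molecules.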